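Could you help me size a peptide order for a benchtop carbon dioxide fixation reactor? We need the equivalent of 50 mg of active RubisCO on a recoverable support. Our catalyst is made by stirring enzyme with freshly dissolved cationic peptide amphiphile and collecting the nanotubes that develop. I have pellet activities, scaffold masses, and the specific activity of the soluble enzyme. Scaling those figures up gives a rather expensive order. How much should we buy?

Remake the catalyst by adding enzyme to finished tubes cleared of free peptide before you order anything. Unassembled amphiphile can inhibit RubisCO, so your current figures could inflate the scaffold requirement about tenfold. Evidence covers few peptides, so check yours by assaying enzyme with buffer, fresh peptide, and an equal concentration of isolated tubes.

Briefly sonicate 10–20 mM peptide in enzyme-free buffer and allow three days at room temperature. Collect the tubes at 400,000 g for an hour at 4 °C and replace the supernatant with clean buffer. Incubate about 0.8 mg/mL scaffold with several enzyme concentrations up to 1 mg/mL for 16–20 hours at 4 °C. Pellet, resuspend, and assay.

Active loading, L, equals pellet activity divided by the product of soluble specific activity and scaffold mass. You need 50/L mg of tubes. Divide that by the fraction of powder recovered as tubes to get your order. Verify L on independent lots, since stored powder can partly assemble and flatter your original procedure.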